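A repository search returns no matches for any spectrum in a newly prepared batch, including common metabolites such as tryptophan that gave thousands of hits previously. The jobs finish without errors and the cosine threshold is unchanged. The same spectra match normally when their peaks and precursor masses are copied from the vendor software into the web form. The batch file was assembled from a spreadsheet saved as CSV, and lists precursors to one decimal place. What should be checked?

Check the CSV for lost mass precision first. Spreadsheets commonly export numbers as displayed, so a column formatted to one decimal place loses the remaining digits. Open the file in a text editor and compare tryptophan with the values that worked in the web form. In positive mode, its precursor should be 205.0972, with major fragments near 188.071 and 146.060.

Precursor rounding alone may not explain every failure, however. A value of 205.1 is only 0.003 Da, or 14 ppm, too high, which would fail at 10 ppm but pass at the usual 0.02 to 0.05 Da. Check whether the fragments were rounded too, since those two would shift by 0.03 to 0.04 Da and miss a 0.02 Da window. Also confirm that the batch uses the same tolerances, units and database as the form, and that the precursor column holds ion m/z values. An entry of 204.1 would indicate neutral masses.

The other likely cause is a file that is being misread. Look for decimal commas, semicolon delimiters, peak lists split across columns, swapped mass and intensity values, and headers or charge values that differ from the template. These can produce empty or meaningless queries without raising an error.

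The quickest test is to paste the tryptophan values from the CSV into the web form, using the batch settings. If that fails, restore the precursor, the fragments and the original settings one at a time to see which brings the hits back. If it succeeds, the numbers are adequate for that compound and the fault lies in the file layout or batch submission.

Either way, rebuild the file from the original data with at least four decimal places, preferably exporting MGF directly from MZmine or MSConvert if the workflow accepts it. Reformatting the CSV cannot recover lost digits, and widening tolerances invites false matches. Run tryptophan alone before resubmitting everything. If it still fails, send that file and the job link to the service maintainers.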